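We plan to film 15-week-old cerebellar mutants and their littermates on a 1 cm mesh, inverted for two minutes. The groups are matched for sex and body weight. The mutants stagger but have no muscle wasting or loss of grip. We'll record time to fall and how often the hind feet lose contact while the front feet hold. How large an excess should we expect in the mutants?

Heavier mice are at a disadvantage when hanging, but your weight matching takes care of that.

I would look instead at the assumption that less contact means less control. Where a task can be passed by holding still, it is probably the competent who can afford to move around and let go. Your littermates have that margin, whereas your mutants have the strength to cling and little coordination to spare. So I suspect the excess will be in the controls, and a count of "grip failures" would make them look impaired.

Hindlimb release can be a mark of good function, perhaps twenty times commoner in healthy mice, though that size rests on one model at one age. Ataxic mice tend to stay attached and stop moving for short spells. Both groups may hang for nearly the full two minutes, which would not show that the mutants are normal.

Have a blinded scorer count releases apart from missed grasps and slips that end in a fall. Count and time the stops too. They average under 3 s, so try a 1 s minimum and fix it on coded pilot videos.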